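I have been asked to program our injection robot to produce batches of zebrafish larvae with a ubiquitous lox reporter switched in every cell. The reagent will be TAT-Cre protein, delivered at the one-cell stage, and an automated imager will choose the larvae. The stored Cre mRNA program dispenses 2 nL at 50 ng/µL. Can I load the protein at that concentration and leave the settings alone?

Those settings work out to 100 pg. That suits codon-improved mRNA, but with TAT-Cre I would get plates of unswitched larvae. Even five times as much gives mostly mosaics. I need about 1 ng for most healthy larvae to switch fully, and perhaps double that once I allow for the figure being nominal. So I will keep the volume and load 1 µg/µL, giving 2 ng.

I must check the drop size and make sure the needle enters the cell. The tag will not rescue a shot that only fills the chorion. Nor do I want 10 ng as insurance, since only about half the embryos would stay healthy.

To tune this lot on our line, my first plate will hold siblings given buffer or 0.5, 1, 2 or 5 ng. I will score health on day 1, have the imager require loss of the original colour on day 4, and test a few larvae by PCR for the unrecombined allele. Whichever setting gives the most healthy, fully switched larvae becomes the new program.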